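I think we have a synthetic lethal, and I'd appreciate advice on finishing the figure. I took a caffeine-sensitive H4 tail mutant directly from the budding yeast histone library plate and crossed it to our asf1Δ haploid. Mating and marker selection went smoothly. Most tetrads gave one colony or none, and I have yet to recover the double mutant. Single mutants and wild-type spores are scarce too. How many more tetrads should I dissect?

Your wild-type spores are dying too. A lethal interaction should remove a particular genotype, whereas indiscriminate death suggests a triploid meiosis. The library parent may have diploidized, which would leave its mating and markers normal. More tetrads from this cross won't settle the interaction.

First, stain both parents for DNA and compare them by flow cytometry with established haploid and diploid strains.

Whatever that shows, reconstruct the H4 mutant before making claims about it, including the caffeine result. Such phenotypes can be lost or aggravated in a clean host. Transform the marked cassette into a haploid carrying one normal H3-H4 locus and a different marker in place of the other. Look for gain of the new marker with loss of the old, then verify by flanking PCR and sequencing. Bring in the second locus deletion by crossing, and prepare a matched wild type alongside.

Confirm that several independent isolates are haploid, freeze them immediately, and plate them with and without caffeine. Then repeat the asf1Δ cross. You have your figure if sensitivity tracks the allele and spore death tracks the combined mutant genotype while the other classes survive.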